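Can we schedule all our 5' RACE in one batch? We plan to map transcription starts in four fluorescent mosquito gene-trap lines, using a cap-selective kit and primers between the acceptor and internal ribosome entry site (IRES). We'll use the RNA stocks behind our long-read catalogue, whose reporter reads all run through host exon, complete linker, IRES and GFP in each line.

Broken RNA can mimic start sites, but your cap selection addresses that.

Priming outside the reporter raises another question, since a method tuned to one form overlooks others. Magnetic resonance, for instance, undercounts red cell calcium when one form of its indicator fades into the baseline. In a gene trap, the unseen form can arise from a cryptic acceptor beside the reporter, which removes linker and IRES while sparing fluorescence. Uncharacterised lines therefore need primers inside the reporter.

That error requires messages lacking your primer sites. Your catalogue already establishes the junction from reporter reads in these very stocks, and the sites are retained. Use the primers you have and run all four lines together.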